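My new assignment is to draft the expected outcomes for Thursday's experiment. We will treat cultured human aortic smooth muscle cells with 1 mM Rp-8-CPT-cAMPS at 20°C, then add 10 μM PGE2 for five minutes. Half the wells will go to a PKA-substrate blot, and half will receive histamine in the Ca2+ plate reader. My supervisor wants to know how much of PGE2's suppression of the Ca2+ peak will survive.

I am tempted to write that less phosphorylation means less suppression, but that fails with this antagonist in these cells. The PGE2 bands weaken partly while maximal suppression survives in full. Even with 8-Br-cAMP, whose evoked phosphorylation disappears altogether, the functional maximum holds.

So Thursday's design has a gap. At 10 μM, PGE2 is on the plateau, where I cannot see the roughly threefold loss of sensitivity that the antagonist causes. I need a dilution series running from no effect to full effect, with and without antagonist, and I will keep the blots on sister wells.

For each curve I will fit the maximum and the pIC50, which is −log10 of the half-maximal molar concentration. Subtracting the inhibited pIC50 from the control value gives ΔpIC50, and 10^ΔpIC50 gives the fold shift.

My draft will predict partly reduced phosphorylation, fully preserved maximal suppression and a ΔpIC50 near 0.5. I am adding the dilution series to the plate map today.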